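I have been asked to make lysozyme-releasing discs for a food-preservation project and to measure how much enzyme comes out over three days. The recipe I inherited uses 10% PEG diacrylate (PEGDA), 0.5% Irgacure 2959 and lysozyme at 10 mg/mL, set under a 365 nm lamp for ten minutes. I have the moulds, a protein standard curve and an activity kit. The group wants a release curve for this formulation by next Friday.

The usual route is to stir the protein into the precursor and cure it in place, and its weakness is that the protein meets the initiator's radicals. These probably damage or tether a limited amount of protein. For a cytokine at tens of µg/mL, that can be nearly the whole dose, and I would then cure and wash blank gels and soak the protein in afterwards.

My discs, though, contain 10 mg/mL, hundreds of times more, so a loss of that size would barely register. Lysozyme is also the actual product here, at its intended concentration. I am not using it to predict how something more dilute will behave.

I will therefore mix and cure as written. Each 100 µL disc will hold 1 mg. I will replace all the buffer at each sampling, multiply concentration by collected volume, and divide the running total by that 1 mg. Enzyme-free discs will supply the assay background, and I will compare activity with fresh lysozyme at the same concentration.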